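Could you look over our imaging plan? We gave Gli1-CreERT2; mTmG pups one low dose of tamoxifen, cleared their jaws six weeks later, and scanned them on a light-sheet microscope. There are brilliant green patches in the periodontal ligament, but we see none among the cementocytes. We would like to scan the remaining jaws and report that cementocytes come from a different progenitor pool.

Before scanning more jaws, test whether your reporter recombines often enough. After a brief pulse, even two Rosa26 reporters can differ more than tenfold in how many cells they label. A microscope cannot reveal descendants whose reporter never switched, however brilliant their neighbors are.

1. Cross driver heterozygotes to R26R-EYFP/mTmG mice and dose littermates identically. Keep tamoxifen-free controls to check for leak.
2. By flow cytometry, divide labeled cells by live cells. Calculate the EYFP-to-mTmG ratio within each of several litters, since it varies and the ranking for your driver is unknown.
3. Stain thick sections from single-reporter jaws with anti-GFP, which also amplifies EYFP, and search the cementum for sparse clusters.
4. For each reporter, divide labeled cementocytes by all labeled cells.
5. Confirm any new fate with independent markers, and check where Gli1 is expressed at induction.

Use the more efficient reporter for further scans, treating the fraction of cementocytes labeled as a lower bound. Until then, report that labeling was not detected but a contribution cannot be excluded.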